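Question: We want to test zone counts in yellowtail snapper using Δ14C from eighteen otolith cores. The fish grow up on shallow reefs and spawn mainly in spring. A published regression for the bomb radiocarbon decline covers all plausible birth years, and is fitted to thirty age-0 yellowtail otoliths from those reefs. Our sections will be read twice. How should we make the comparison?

Best answer: With any ready-made calibration, ask whether its source differs from your samples, because it will project that difference onto them. An average speed for nuclei travelling through a worm's gonad, for instance, understates the time spent in the slow final stretch. In fish ageing, a coral reference can sit above local otoliths, so that cores matching it are underaged.

That requires a mismatch between reference and fish. Your line comes from known-age otoliths of the same species, reefs and period, so use it as published.

Date each core as capture year minus zone count, plus spawning time as a fraction of the year, plus half the period sampled. Calculate summed squared residuals from the line, then repeat with ages shifted up to three years either way. The counts are supported if the unshifted ages fit best.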